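A yeast biochemist would naturally assume that a buffer which keeps ribosome precursors attached to their assembly factors will also keep them on their export receptor, Crm1. Yet Crm1 can emerge from it with none, although a different formulation recovers them. Which difference matters is unknown. The general point is that conditions suited to one association can conceal another.

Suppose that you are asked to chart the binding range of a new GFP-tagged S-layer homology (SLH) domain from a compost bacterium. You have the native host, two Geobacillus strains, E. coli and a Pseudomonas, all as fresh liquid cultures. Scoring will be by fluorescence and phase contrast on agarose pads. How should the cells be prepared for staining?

Choosing one preparation because it suits the host would repeat the biochemist's assumption. EDTA is tempting because it can brighten the host, but other binders may disappear as Crm1's cargo does, shrinking the apparent range. The resemblance is one of pattern, and here there is a single ingredient to vary.

EDTA releases lipopolysaccharide and disrupts S-layers, probably taking ligands with them. An SLH domain can thus miss Geobacillus and even E. coli in EDTA, although it labels both untreated. Never exempt an expected negative from the comparison.

1. Divide washed exponential-phase cells of every strain in two.
2. Add about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with 10 mM EDTA in one portion only.
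3. Incubate for one hour at 37°C, wash twice and score intact cells.
4. Record native binding from the untreated portion, and record a negative only if both are dark.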